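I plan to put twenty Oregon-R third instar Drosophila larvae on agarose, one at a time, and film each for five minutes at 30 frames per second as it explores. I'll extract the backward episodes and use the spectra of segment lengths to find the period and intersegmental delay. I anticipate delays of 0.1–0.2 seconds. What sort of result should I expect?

Most people would ask whether the camera is fast enough, but yours gives three to six frames across each delay, which is adequate. The weaker point is that the length of each usable record depends on how long the animal volunteers to perform. A spectrum made from a cycle or two has a broad peak, and any timing derived from that peak inherits the uncertainty.

Exploring larvae spend less than 1% of their time going backward. Your hundred minutes should therefore contain under a minute of it, mostly scattered in single or paired waves. Expect erratic delays, which you might mistake for loose coordination.

You can get bouts of 3–10 waves by constricting the thorax with a single filament of dental floss that stays tied in place. This is an empirical trick with no established mechanism. Pilot the tightness, aiming to indent the cuticle without cutting it. Allow 30 seconds for settling, film the ventral side for 1–2 minutes, and analyse only straight bouts with at least three waves. With the tie, expect a period of roughly 1.8 seconds and a delay of about a tenth of that per segment, and report both as constriction-induced.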